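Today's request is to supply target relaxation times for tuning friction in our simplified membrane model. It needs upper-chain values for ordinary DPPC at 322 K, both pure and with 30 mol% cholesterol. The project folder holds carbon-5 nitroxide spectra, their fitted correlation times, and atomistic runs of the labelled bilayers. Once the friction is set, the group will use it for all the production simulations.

Probe-based targets could build in a false twofold slowdown, while a fixed-diffusion cone would build in a speed-up. I expect cholesterol to raise host order yet barely shift its time.

I'll take u as the normalised cross product of the host's two sn-2 carbon-5 C–H bonds. For each composition, I'll fit ⟨P2(u(0)·u(t))⟩, out to its plateau, to (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Confinement gets tuned to S, then friction to wτ1 + (1 − w)τ2. Since labs disagree, I'll check these targets against NMR relaxation first.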